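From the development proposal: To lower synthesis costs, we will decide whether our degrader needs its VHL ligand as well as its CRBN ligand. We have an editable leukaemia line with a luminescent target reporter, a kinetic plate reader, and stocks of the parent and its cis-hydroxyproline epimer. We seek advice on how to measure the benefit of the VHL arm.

Reviewer's comment: Two arms feed one readout. In such systems, a variant with one arm broken can pass the assay on the strength of the other. A fragment of the protein Alix, for example, still pulls down its partner Gag after losing one of two contacts, so the damage goes unnoticed.

The tempting comparison here is parent against epimer, in which CRBN is the contact that survives. The epimer may also enjoy higher intracellular exposure, an effect inferred from sparse engagement data. It can consequently match or exceed the parent while VHL contributes substantially, and the team could abandon an arm that earns its cost.

I recommend making matched VHL and CRBN knockouts and testing the unmodified parent in both, beside wild-type cells. Fit a degradation rate at each dose and find the plateau, excluding high doses at which activity falls again. Conclude that VHL adds no detectable benefit only if its removal changes neither rate nor potency. Separately, measure CRBN tracer displacement by parent and epimer in live and lysed cells. Matching lysed IC50s and a lower live-to-lysed ratio for the epimer would indicate a probable exposure difference.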